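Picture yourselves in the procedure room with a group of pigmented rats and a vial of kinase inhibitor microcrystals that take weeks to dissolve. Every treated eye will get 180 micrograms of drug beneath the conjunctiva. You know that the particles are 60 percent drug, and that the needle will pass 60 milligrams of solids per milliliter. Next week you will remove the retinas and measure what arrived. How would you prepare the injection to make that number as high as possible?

Most people would raise a big bleb, say 100 microliters, to cover plenty of sclera. But they have forgotten what lies over the sclera. The conjunctiva is full of blood vessels and lymphatics, and spreading your crystals may give those drains more to work on. In fact, the same dose packed into a few microliters can leave several times more drug in the retina a week later.

So work out how small you can go. Multiply the drug fraction by the injectable solids concentration: 0.6 times 60 gives 36 micrograms of drug per microliter. Divide that into 180, and you have five microliters. Confirm by assay that the full dose comes out of the needle, put it posteriorly, and watch for reflux.

Now, the evidence is slim, and drainage is only a proposed explanation. You can test it by giving identical solids in five and 100 microliters, then following both retina and injection site over time. And don't assume the same outcome for a dissolved drug or an early peak.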